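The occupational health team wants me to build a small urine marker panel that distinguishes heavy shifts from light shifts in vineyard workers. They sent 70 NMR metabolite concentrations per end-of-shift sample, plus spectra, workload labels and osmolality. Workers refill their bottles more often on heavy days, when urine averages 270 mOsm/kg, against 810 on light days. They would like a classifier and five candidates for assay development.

If I divide blindly by osmolality, any flat signal triples on heavy days, and my classifier could win by detecting drinking. Before selecting features, I will check peaks in the weakest urine and tally unquantifiable results by workload, dropping broadly unreliable compounds and treating nondetects as censored. Then I will regress log raw concentration on log osmolality, overall and within workloads. Slopes near one support division, although no cutoff is proven, so I will inspect their uncertainty. Compounds that barely move get examined separately. Only measurable metabolites that follow dilution enter training as log(concentration/osmolality).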